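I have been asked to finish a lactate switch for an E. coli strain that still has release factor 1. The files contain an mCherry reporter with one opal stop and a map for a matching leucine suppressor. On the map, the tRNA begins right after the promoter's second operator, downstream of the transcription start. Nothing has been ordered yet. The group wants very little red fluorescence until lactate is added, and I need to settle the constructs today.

I should start with the RNA this map would produce. It would have the operator attached ahead of the tRNA. My instinct is to let RNase P tidy that up, but this extension can abolish suppression altogether. I could end up with cells that stay dark whatever I feed them. The operator is needed for repression, so the transcript will have to remove it by itself.

I will leave both operators alone and add a hammerhead ribozyme after the second, since a hammerhead can work with extra RNA upstream. The junction deserves most of my attention. Cleavage has to land immediately before the first nucleotide of the mature tRNA, so I will allow no linker or cloning scar. I will match the ribozyme's 5′ arm to the tRNA's first several bases by complementarity, then close the cassette with a processable 3′ trailer and a terminator.

Could I use the tRNA's native leader instead? Perhaps, but that is untested, and it is unclear why host processing falls short. Even the ribozyme has little evidence behind it beyond one promoter and tRNA. I will therefore test active, catalytically dead and absent ribozymes, each with and without lactate. A constitutive suppressor will tell me whether the reporter can light up at all.

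Next comes leak. Controlling only the tRNA may switch poorly, so I will put mCherry under the same regulator. One opal stop replacing a leucine codon could lower leak by tens of times while costing around two thirds of the output. I will compare a short series of stop counts with stop-free mCherry, normalizing fluorescence to optical density.

Dividing the control's uninduced value by each variant's gives me leak reduction. Dividing each variant's induced value by the control's gives me retention. I will keep the lowest count that meets our leak target, and change to a more sensitive assay if uninduced cells look like reporter-free ones.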